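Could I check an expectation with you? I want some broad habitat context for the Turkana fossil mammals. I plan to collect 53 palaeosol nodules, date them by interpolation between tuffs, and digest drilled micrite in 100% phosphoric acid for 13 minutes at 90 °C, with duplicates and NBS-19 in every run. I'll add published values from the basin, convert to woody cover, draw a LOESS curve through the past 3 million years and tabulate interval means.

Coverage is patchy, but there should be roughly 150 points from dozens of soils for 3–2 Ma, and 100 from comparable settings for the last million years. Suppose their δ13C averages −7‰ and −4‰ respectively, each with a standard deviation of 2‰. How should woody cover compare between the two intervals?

Woody cover should come out at roughly 45% for 3–2 Ma and 20% for the last million years, so it falls by about half.

Soil carbonate takes its carbon mostly from respired CO2 and ends up about 14‰ heavier than the soil organic matter. Your means therefore imply organic values near −21‰ and −18‰. In the lowland tropics, trees and shrubs are mostly C3 and isotopically light, while grasses are mostly C4 and heavy, so the younger soils carried more grass. The usual woody cover calibration turns those values into fractions of about 0.44 and 0.21. It is nonlinear, so convert each sample before averaging, which will narrow the gap slightly.

Could the patchy coverage produce that difference by chance? Nodules from one soil aren't independent, so you have fewer effective observations than points. But even if I count only 25 independent soils per interval, the standard error of the difference is roughly 0.6‰, and your 3‰ shift is five times that. Patchiness could also mislead if one interval sampled river margins and the other open plains, but your settings are comparable. The gaps will make short wiggles in the LOESS curve uncertain while leaving the contrast between million-year means intact.

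So I'd expect your table to show a shift from a mosaic of woodland and wooded grassland to distinctly more open wooded grassland, with overlap between individual soils and an average loss of roughly 20 to 25 percentage points of woody cover.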